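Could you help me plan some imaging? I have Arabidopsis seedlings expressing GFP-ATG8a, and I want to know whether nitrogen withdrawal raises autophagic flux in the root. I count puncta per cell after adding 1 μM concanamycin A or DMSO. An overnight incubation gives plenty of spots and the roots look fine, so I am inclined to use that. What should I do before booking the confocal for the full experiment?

First cross your reporter into a matched autophagy-null line, such as an atg7 knockout. Concanamycin disturbs other trafficking, and even healthy roots could accumulate nonautophagic spots that inflate flux. The null reveals when that begins.

1. Give both lines drug or DMSO, with and without nitrogen. Sample from 30 minutes to overnight, aiming for about 200 cells per group and time across three independent experiments. Watch the starved mutant's viability, and verify vacuolar neutralization in parallel.
2. Calculate Δ, the drug mean minus the DMSO mean, for every line, medium and time.
3. Your minimum exposure is when vacuoles are impaired and wild-type Δ is reproducibly positive. Your maximum is when null Δ leaves zero, or sooner if counts saturate or roots deteriorate.
4. Pick one intermediate time for both media, even if inhibition is incomplete. Confirm there that the null's confidence interval excludes effects that would alter your conclusion. If nothing fits, change the dose or drug.

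Compare log2(drug mean/DMSO mean) as relative flux, reporting Δ and both means. Cross-check with a protease inhibitor calibrated likewise.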